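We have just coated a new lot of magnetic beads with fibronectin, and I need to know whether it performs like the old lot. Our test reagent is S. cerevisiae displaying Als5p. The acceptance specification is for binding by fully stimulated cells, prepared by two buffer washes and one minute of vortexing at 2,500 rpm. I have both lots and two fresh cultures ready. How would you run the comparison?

The standard preparation is to pellet and wash the yeast, and its weakness is that this handling already activates Als5p. That spoils measurements intended to show how adhesive cells were in culture. Your specification calls for stimulated cells, however, so there is no resting value to protect. Go ahead with the washes and the vortex.

Prepare one suspension from each culture, holding the spin settings, buffer and vortex time constant. Adjust the density, then split each suspension into three 1 mL tubes per bead lot. Add about one bead for every ten cells, alternating lots so that neither waits longer after mixing. Shake every tube for ten minutes at 170 rpm.

Pull down the beads and rinse them gently once. Free the cells with twenty minutes in 1 M NaOH, take out the beads, and read OD600 against your cell-number calibration. For each culture, divide mean binding on the new lot by that on the old. Accept the lot if it meets your usual tolerance, and record the results as activated binding.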